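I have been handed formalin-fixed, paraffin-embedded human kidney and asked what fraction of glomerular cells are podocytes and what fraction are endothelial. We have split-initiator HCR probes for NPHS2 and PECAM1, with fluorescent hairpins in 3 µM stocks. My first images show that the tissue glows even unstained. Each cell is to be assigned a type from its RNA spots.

Ordinarily I would amplify overnight with 60 nM of each hairpin, but that can add nonspecific spots and turn negative cells positive. Surplus hairpins probably stick or polymerize untriggered. Stopping early would dim the real spots, which I cannot afford against this glow.

So I will keep 12 to 16 hours and drop to 6 nM. Five slides need 1 µL of each of my four hairpins in 496 µL of amplification buffer. Before mixing, I will heat them separately at 95 °C for 90 seconds and cool them for 30 minutes. Cooling and amplification both happen at room temperature in darkness.

The benefit rests on one laboratory's report, so I should first try 6, 20 and 60 nM on neighboring sections, each with a no-probe partner. I want the lowest concentration that still detects obvious podocytes and endothelium. A section without hairpins will show what is merely autofluorescence.

After washing, staining nuclei and quenching, I will exclude cells that glow in a dye-free channel and count spots within expanded nuclear outlines. Frequent double positives would send me back to the images.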